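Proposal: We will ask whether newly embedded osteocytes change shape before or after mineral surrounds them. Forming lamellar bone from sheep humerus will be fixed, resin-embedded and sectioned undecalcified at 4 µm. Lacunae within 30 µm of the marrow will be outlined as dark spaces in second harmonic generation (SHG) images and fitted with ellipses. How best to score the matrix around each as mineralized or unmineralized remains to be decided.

Review: The conclusion turns on which side of a boundary each object falls, yet the only planned image shows a substance present on both sides. Contrast in such an image invites a guess, and a wrong guess moves objects consistently into one class.

Here a lacuna set in brilliant collagen would look securely enclosed in bone. If that matrix is osteoid, a change of shape that precedes mineralization would be reported as following it.

This is a likely mistake. In thin undecalcified sections, deep osteoid has far fewer fibrils than adjacent bone and yet gives stronger SHG, across a variable band of about 8 µm. Support is still limited, and dimming by mineral is a possible cause only. I recommend following SHG with calcium and phosphorus mapping of the same section, as a neighboring one would cut the cells differently. Register on lacunae well inside the bone, which should appear in both images, and leave the tissue margins out of the fit. Score each cell by the calcium around it, keeping those within the roughly 10 µm mineralization gradient as a third group.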